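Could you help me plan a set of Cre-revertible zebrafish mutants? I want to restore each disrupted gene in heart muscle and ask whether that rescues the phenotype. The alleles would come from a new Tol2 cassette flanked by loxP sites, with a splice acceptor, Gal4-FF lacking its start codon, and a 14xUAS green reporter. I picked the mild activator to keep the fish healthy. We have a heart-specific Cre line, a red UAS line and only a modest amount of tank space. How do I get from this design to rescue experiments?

Change the activator to Gal4-VP16 before you inject. Every rescue experiment needs an allele first, and in this kind of trap Gal4-FF gives at best a third as many lines. With little tank space, you could finish with nothing to revert. If the shortfall comes from underpowered reporter activation, as is likely, you would be overlooking real trap events because they are too faint. Although overexpressed Gal4-VP16 is toxic, even very bright trap lines can be free of obvious defects as larvae.

1. Build and sequence the cassette with Gal4-VP16, still without a start codon, keeping both loxP sites.

2. If you remain attached to Gal4-FF, sequence that version too and inject the two side by side, each with and without transposase. Image at three days with identical settings. Confirm that embryos without transposase are dark, then compare the others. Should Gal4-FF be clearly dimmer, proceed with Gal4-VP16, since a little fluorescence does not assure you of lines.

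3. For the screen, one workable recipe is 25 pg of plasmid and 25 pg of Tol2 transposase mRNA at the one-cell stage. Score at three days and raise the brightest 20–30% of survivors.

4. Allow about seven selected founders per line. Only some lines will involve the heart, so raise as many as you can house.

5. Cross founders to your red UAS line. Gene traps activate both colors, whereas enhancers acting directly on the cassette's reporter give green alone.

6. Identify the trapped genes, choose those expressed in the heart, and incross to look for phenotypes. Compare heterozygous carriers with noncarrier siblings as well, because normal appearance can hide subtle or adult toxicity.

7. Introduce Cre, confirm excision in the heart, and compare homozygotes with and without Cre.

Start with the cloning, and give your tanks to Gal4-VP16 founders.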